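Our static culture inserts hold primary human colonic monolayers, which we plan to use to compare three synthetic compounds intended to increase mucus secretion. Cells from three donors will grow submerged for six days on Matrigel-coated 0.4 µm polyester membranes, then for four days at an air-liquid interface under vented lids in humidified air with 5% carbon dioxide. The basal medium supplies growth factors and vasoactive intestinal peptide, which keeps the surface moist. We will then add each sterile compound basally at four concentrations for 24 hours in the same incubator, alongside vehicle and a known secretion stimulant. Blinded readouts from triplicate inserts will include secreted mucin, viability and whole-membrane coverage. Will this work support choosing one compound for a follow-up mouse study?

Drying is the first concern for a monolayer exposed to air, because even a humidified incubator allows some evaporation, and concentrated surface liquid could stress cells or alter mucin recovery. Here the lids slow that loss, water is replenished from the basal reservoir, and vasoactive intestinal peptide drives fluid secretion onto the surface. Remaining losses should affect vehicle and treated inserts similarly, while serious drying would show in the viability and coverage readouts.

The peptide can also influence mucus release, so the baseline is partly stimulated and might leave less room for an increase. However, every insert receives it, and the known stimulant tests directly whether the cultures can respond further. Four concentrations help to separate a weak compound from one that has reached a plateau.

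A toxic compound could imitate a secretagogue by rupturing goblet cells and spilling their stored mucin. Since those stores are large, modest damage could give a noticeable signal. Viability and whole-membrane coverage are measured alongside mucin, however, so an increase that tracks injury across doses can be recognized, and patchy loss cannot hide outside a selected field. Delivery is a smaller concern. Pores of 0.4 µm are far wider than the compounds, and diffusion across a thin membrane and coating takes much less than 24 hours. Some binding to Matrigel or plastic could shift apparent potency, but the basal reservoir is large relative to the coating, and nothing described suggests severe depletion.

Three donors provide three biological replicates, with the triplicate inserts reducing technical noise. That is too few to describe variation across people, but each donor receives every treatment, so differences in baseline secretion largely cancel. A consistent, blinded dose response is adequate for selecting a candidate, whose activity in mice is the question for the follow-up.

Yes, the work is very likely to support choosing one compound, provided that one performs convincingly on these readouts. The comparison should go ahead as planned.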